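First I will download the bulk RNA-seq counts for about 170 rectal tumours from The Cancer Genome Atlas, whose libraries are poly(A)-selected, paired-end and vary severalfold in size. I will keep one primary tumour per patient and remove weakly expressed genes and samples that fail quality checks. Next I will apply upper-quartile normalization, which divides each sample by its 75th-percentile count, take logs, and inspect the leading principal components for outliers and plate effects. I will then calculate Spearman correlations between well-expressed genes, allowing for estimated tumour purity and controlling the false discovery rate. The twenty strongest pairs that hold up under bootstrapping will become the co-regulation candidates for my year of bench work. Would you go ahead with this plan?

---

Two genes will correlate whenever something moves both across tumours, and shared regulation is only one such thing. Varying amounts of stroma and immune cells are another, but allowing for purity removes much of that. Chance worries me little too. With 170 patients, the standard error of a null correlation is about 0.08, so even among millions of pairs, noise should rarely reach 0.5.

The severalfold range in library size is harder to dismiss. After taking logs, each value is the log count minus the log upper quartile. This cancels depth only if the gene's count rises in proportion to that quartile. If library size also tracks RNA quality or preparation batch, some genes will rise less than proportionally and others more. A gene whose count barely rises would look roughly four times lower in a library four times larger. Two such genes would then correlate strongly because they share a divisor, while a true pair with opposite residual trends could be hidden. High expression does not prevent this, and ranks preserve it. Bootstrapping would reproduce the bias in each resample, and false discovery control would accept it as real. Inspecting principal components for outliers and plates could miss a smooth depth gradient and would not itself correct one.

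The very top of the list has another rival explanation. Rectal tumours often gain or lose whole chromosome arms, so neighbouring genes rise and fall together through dosage. Purity adjustment leaves that intact, and such pairs could displace those sharing a regulator.

I would change the ranking before committing a year to it, since I think the risk of misleading candidates is substantial, though I cannot tell how many. Plot the normalized candidates against log library size, and recompute all correlations allowing for that trend and plate alongside purity. Also adjust for each gene's copy number, available for most of these tumours. Take the twenty strongest pairs from that corrected ranking to the bench.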